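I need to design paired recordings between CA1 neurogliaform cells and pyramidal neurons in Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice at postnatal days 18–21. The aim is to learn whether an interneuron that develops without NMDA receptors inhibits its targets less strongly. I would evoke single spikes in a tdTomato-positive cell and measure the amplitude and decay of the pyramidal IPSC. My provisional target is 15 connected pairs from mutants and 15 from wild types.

A red presynaptic cell is not enough to make a knockout pair. In this cross, about half of labeled neurogliaform cells keep NMDA/AMPA ratios above 1, a quarter sit between 0 and 1, and a quarter have no synaptic NMDA current. Fifteen pairs would include only about four with complete loss, so a pooled average could conceal altered inhibition. I need the ratio from each presynaptic cell.

1. I will calibrate first, using about 15 labeled mutant cells from several animals and controls of the same age and lineage. I will use the pipette solution intended for the pairs, because one that permits spiking can make clamping at +50 mV harder. Controls need to give a clear lower limit, which should be about 1.
2. In each pair, I will collect the IPSCs first, since classification requires blocking inhibition.
3. I will then add the blockers, stimulate stratum lacunosum-moleculare, and record the interneuron's peak AMPA current at −70 mV. With the stimulus untouched, I will add 5 μM DNQX and record peak NMDA current at +50 mV. The next pair gets a fresh slice.
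4. I will divide NMDA by AMPA and analyze pairs below and above 1 separately. Pairs lost before this measurement stay unclassified.
5. I will confirm that cells below 1 have small or absent NMDA currents under comparable stimulation. Their spontaneous AMPA events are larger than wild-type events at this age, and a larger evoked AMPA current would itself lower the ratio.
6. Escaper pairs will be my within-slice controls. Some receptor loss is still possible in them, so I also need pairs with reporter-negative neurogliaform cells in mutant slices, plus the wild types.

If those three controls agree and only low-ratio pairs differ, that will support a cell-autonomous effect. If they disagree, I must consider partial loss, network effects or lineage differences. I will raise the target to about 30 labeled mutant pairs and classify every one.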